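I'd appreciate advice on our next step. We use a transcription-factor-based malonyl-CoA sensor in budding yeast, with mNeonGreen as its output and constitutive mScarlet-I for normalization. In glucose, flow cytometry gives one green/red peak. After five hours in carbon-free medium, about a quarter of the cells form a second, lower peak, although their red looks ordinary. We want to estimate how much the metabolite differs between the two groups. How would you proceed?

The natural first move is to scale each ratio to a control's median and compare the peaks. That would preserve the likely artifact, because it affects only some cells. Carbon withdrawal leaves a subset strongly acidic, and acid dims mNeonGreen far more than mScarlet-I in yeast, despite their similar textbook pKa values. Near pH 5, the ratio could fall roughly threefold with no change in expression.

Instead, make mScarlet-I the sensor's output, remove the constitutive red, and revalidate with a treatment known to change malonyl-CoA. Discard doublets and budding cells, then divide red height by forward-scatter height (FSC-H).

Starve constitutive green and red strains in parallel. Red should follow FSC-H and give one normalized peak. If constitutive green splits too, your present peaks do not demonstrate a metabolite difference.

Finally, add pHluorin2 to the new sensor strain, which must lack mNeonGreen. At four and eight hours, fit a two-component Gaussian mixture to violet-excited over blue-excited green emission, where the lower group is acidic. Consider malonyl-CoA only if red/FSC-H differs between those groups, and remember that their different growth could also contribute.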